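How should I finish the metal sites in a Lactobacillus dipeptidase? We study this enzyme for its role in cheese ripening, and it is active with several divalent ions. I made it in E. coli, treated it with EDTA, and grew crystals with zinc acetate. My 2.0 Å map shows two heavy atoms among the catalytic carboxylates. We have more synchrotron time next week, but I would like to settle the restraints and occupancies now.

Most people would place two zinc ions and accept them if they refine well. However, manganese acquired in the host can survive chelation and resist exchange. It has 23 electrons to the zinc ion's 28, so a wrong zinc just settles near 0.8 occupancy or takes a higher B-factor. Restraints mask the 0.1 Å bond difference, and both metals give anomalous peaks near 1 Å. Evidence on how often this happens is thin, so use next week's time to check your own crystal.

1. Back-soak it in metal-free solution, since fluorescence also sees the mother liquor. Record an X-ray fluorescence spectrum and look for manganese at 5.90 keV and zinc at 8.64 keV.

2. Collect from that crystal at 0.98 and 1.305 Å, on either side of the 1.283 Å zinc edge. Keep Friedel mates separate.

3. Calculate two anomalous difference maps using refined model phases and one resolution cutoff.

4. At each site, divide the long-wavelength peak by the short-wavelength peak. This is the comparison that matters most. Expect about 0.2 for zinc and 1.6 for manganese, with intermediate values suggesting a possible mixture. Calibrate against visible sulfur peaks, because noise differs between datasets.

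5. Name the element using the spectrum, as iron, cobalt, nickel, and copper peaks also rise. If several candidates remain, bracket further edges, such as manganese's at 1.896 Å.

6. Refine the supported metal with its own scattering factors, using about 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Look for flat residual density and B-factors like those of the ligands. Refine occupancies separately if needed, especially with citrate present.

If the beamtime falls through, compare metal and sulfur anomalous peaks, seek elemental analysis, and call the assignment provisional. This approach cannot identify magnesium, nor establish which metal the enzyme uses in Lactobacillus.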